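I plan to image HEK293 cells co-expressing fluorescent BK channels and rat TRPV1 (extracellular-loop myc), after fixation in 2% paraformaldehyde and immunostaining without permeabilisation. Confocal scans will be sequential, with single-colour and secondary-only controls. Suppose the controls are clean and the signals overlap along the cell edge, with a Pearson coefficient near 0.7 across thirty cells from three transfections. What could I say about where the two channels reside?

The two signals being compared do not sample quite the same population. Antibody applied to intact cells reports TRPV1 with its myc loop exposed outside, whereas the fluorescent tag reports BK wherever it lies. Confocal resolution is roughly 250 nm laterally, so BK in endoplasmic reticulum just beneath the surface could merge with the TRPV1 outline, and clean optical controls would not remove that difference. To explain the result alone, however, internal BK would have to follow the perimeter closely in cell after cell. Cortical reticulum in HEK293 cells is patchy, and substantial retention would show mainly as a network and a perinuclear signal. Since BK also traffics readily to the surface in these cells, a continuous rim most likely represents plasma membrane.

Fixation could also admit some antibody, making internal TRPV1 appear to be surface protein. Leakage after 2% paraformaldehyde without detergent is usually limited, and enough to change the reading would reveal itself as internal myc staining. Staining confined to the edge argues against it.

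The remaining issue is the baseline for the coefficient. Any two membrane proteins are bright together at the edge and dim together outside the cell, and this shared geometry does not cancel in a Pearson calculation. It could supply much of a value of 0.7 even if the channels were distributed independently within the membrane. That would matter for a claim of association, but shared geometry is precisely the evidence needed for a claim about location.

The supportable conclusion is that TRPV1 reaches the cell surface and that BK colocalises with it at the cell periphery, most likely in the plasma membrane, at confocal resolution in co-transfected HEK293 cells. Additional internal pools remain possible for both. Whether the channels touch or share nanometre-scale domains is a separate question that these images cannot resolve.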